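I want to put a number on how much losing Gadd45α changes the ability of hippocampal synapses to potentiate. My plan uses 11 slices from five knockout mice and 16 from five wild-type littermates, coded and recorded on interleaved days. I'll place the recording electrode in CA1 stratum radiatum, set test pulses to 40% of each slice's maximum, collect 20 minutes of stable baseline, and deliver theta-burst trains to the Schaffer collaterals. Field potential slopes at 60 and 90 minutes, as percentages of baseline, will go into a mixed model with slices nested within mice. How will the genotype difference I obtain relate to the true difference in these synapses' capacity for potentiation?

The initial field potential slope in stratum radiatum mainly reflects AMPA receptor current at the activated Schaffer collateral synapses. It also depends on how many axons fire and where the electrode sits, but expressing each slice relative to its own baseline removes those factors as long as they remain steady. If Gadd45α had no effect, both genotypes should settle at about the same percentage of baseline.

One way to obtain a false difference would be unequal drive during induction. If knockouts had much weaker basal transmission, their trains might depolarise cells less and induce less potentiation despite intact machinery. Setting test pulses to 40% of each maximum puts slices at comparable points on their response curves and leaves room for growth, although it does not guarantee equal absolute drive. A substantial basal difference would be needed, and nothing given suggests one. The input-output curves and responses during the bursts would reveal it.

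Slow rundown could also imitate poor maintenance at 90 minutes. To create a genotype effect, however, it would have to differ systematically between groups. Stable baselines and interleaved littermate recordings make that unlikely, and steady fibre volleys would confirm that axon recruitment has held. Modest shared drift would shrink the difference only slightly.

The measured difference should therefore be a fair, approximately unbiased estimate of the true difference in theta-burst potentiation at 60 and 90 minutes, with no reason to expect systematic exaggeration or compression. It should be reported in percentage points of baseline with the mixed model's confidence interval, whose width will depend largely on having five mice per genotype. The number applies to this induction protocol and time window. The absolute ceiling of potentiation would be a separate measurement, requiring repeated trains to saturation.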